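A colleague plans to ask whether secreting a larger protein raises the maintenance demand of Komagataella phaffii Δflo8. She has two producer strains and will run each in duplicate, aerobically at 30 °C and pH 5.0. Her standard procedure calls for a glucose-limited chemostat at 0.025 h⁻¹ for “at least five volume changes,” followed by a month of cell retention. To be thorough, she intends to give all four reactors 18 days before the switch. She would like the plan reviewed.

Using one duration for all four reactors is right, since it prevents differences in culture history from posing as an effect of the protein. The duration itself should be shortened.

For protein-secreting Δflo8 K. phaffii in these conditions, holding the chemostat for 18 days nearly doubles subsequent retentostat maintenance relative to 12 days. It also lowers viability and biomass yield. Equal waits do not remove that penalty. She could end up with four closely agreeing runs that all have high maintenance.

The weakness lies in the words “at least.” They set a minimum for washing out the old medium and put no limit on how long the cells sit there. The procedure should read: “Set the switch date before inoculation. Confirm steady state and begin retention after about 12 days of chemostat. Analyze delayed runs separately.”

Twelve days provides 7.2 volume changes. It is not a proven optimum, but viability after such a start stays high through four weeks of retentostat. I recommend approving the plan with all four switches moved to day 12.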